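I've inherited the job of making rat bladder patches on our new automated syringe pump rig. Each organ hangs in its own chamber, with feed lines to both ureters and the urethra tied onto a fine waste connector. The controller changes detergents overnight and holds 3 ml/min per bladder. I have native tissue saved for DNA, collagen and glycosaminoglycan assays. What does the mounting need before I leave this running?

A syringe pump will inflate a bladder against a narrow exit just as any other pump would. That won't buy better cleaning. I'd expect at least double the leftover DNA and a thinner wall stripped of much of its matrix.

So I'll skip the urethral connector, remove each apex and let the effluent fall into a vented chamber with a wide drain. I'll watch for swelling before leaving and enlarge any opening that holds fluid back. This rig is untested, so the first batch gets assayed alongside my native samples.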